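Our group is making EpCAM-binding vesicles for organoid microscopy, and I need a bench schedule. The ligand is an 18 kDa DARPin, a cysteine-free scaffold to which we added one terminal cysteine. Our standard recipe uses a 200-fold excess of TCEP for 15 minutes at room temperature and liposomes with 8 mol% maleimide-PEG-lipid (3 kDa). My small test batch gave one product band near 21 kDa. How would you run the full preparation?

Have the liposomes ready so that you can add the DARPin as soon as it leaves the desalting column. Residual TCEP can consume maleimide, while a delay after its removal lets the protein reoxidize into dimers.

Keep your standard reduction and lipid composition. With nanobodies, that combination can break an internal disulfide and attach three lipids, which calls for gentler reduction and less maleimide. Your scaffold has no internal disulfide, so even complete reduction yields one thiol per chain. The 3 kDa gain in your test batch agrees with one anchor.

On the first day, reduce, desalt and mix at pH 7.4, holding the concentrations and protein-to-lipid ratio at their test values. Allow 2 hours at room temperature and leave the mixture overnight at 4 °C.

Next morning, quench with 100-fold cysteine over maleimide and reserve a gel sample before removing free protein. Calculate efficiency from the 21 kDa intensity divided by the combined 18 and 21 kDa intensities. Verify EpCAM-dependent binding before starting the organoid work.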